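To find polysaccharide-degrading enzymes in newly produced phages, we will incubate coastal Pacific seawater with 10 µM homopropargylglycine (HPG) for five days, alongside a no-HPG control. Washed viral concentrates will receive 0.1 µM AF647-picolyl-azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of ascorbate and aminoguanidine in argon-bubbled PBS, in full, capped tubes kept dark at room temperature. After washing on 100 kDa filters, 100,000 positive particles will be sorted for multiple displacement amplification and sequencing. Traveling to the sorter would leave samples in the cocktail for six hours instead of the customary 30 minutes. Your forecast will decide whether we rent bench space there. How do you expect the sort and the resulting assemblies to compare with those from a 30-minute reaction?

The journey lengthens the reaction twelvefold, and the particles must come through both distinguishable from the control and carrying amplifiable DNA. Those are separate requirements, since a bright capsid can hold a broken genome.

For the sort, picolyl azide reacts quickly with ligated copper, and extra time should either change little or label more of the accessible HPG. Nonspecific staining could creep up, but the dye is hydrophilic, present at only 0.1 µM and washed away afterward. Ascorbate oxidation products could crosslink capsids, but 25 mM aminoguanidine is there to trap them. Darkness takes care of bleaching, and six hours at room temperature is mild for most phages.

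The more serious risk is strand breakage. Copper and ascorbate generate peroxide and radicals, and capsids cannot be assumed to exclude such small species. Multiple displacement amplification needs long templates, so accumulated damage would give patchier coverage, shorter contigs and fewer complete genes for the large tail proteins that often carry depolymerases.

That chemistry needs an oxidant, however. In an aerated tube, excess ascorbate would keep cycling copper for hours as fresh oxygen dissolved. Here the buffer is purged, and the tubes are full and capped. The oxygen introduced with the sample and stocks should be consumed largely early on, which is a cost the 30-minute reaction also pays. After that, damage depends mainly on oxygen entering the vessel, while the fivefold excess of THPTA limits copper binding to DNA and intercepts some radicals. Twelve times the duration should therefore mean much less than twelve times the damage. Oxygen returns during washing, but equally on either schedule.

Amplifying a few picograms of mixed viral DNA will give uneven coverage and favor small circular genomes regardless of reaction time.

I expect a similar or slightly brighter positive population and assemblies of broadly comparable contiguity and enzyme gene recovery, so I would not rent the bench. My one precaution is to make the full, capped tubes gastight glass, since plastic releases and transmits some oxygen. I am quite confident about the sort and moderately confident about the assemblies.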